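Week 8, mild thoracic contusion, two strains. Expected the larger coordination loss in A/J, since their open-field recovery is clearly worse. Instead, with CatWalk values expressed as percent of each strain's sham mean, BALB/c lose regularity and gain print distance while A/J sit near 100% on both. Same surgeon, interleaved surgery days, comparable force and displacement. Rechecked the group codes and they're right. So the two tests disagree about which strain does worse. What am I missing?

You're probably missing the raw sham values. Percent of sham hides where each strain starts, and uninjured A/J can already have low regularity and abnormal print positions. Injury then has little room to worsen either, and 100% only means that both groups perform poorly.

Plot raw values per mouse for all four groups, then work through these possibilities:

- If A/J shams sit far below BALB/c shams on regularity, perhaps near 50%, or resemble injured BALB/c, it's probably a floor effect. Report those measures as insensitive in A/J. From the same runs, examine girdle support (time on only both forepaws or only both hindpaws), then four-paw support. These can reveal redistributed weight even when step order is already irregular. Test two-sided against A/J shams, and treat the result as exploratory until it repeats.
- If A/J runs are slower or more often rejected, speed or selection may be masking the deficit. Slow walking also increases multi-paw support. Compare at overlapping speeds and check whether the worst steppers dropped out.
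- If A/J shams walk well, the tests may be measuring different things. Open-field points lost for trunk instability or paw rotation needn't affect footfall order, so check the subscores.

The formal comparison should be the strain by injury interaction on raw values, but with a floor effect even that can't show that A/J coordination is spared. Epicenter white matter sparing will show whether the lesions differ.

For the next cohort, choose outcomes by strain in advance, train to a goal box, record preinjury baselines and add a horizontal ladder, which depends less on steady walking.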